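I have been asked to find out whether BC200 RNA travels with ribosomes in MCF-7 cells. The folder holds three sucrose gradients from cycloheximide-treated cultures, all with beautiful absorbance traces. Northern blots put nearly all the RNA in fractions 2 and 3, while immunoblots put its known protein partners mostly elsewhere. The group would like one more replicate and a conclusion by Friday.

The RNA has parted from its partners, so its complexes may be dissociating during handling. Another native run, or customary mild fixation, could miss the association again. I'll try 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature, quench with glycine and sonicate the lysates on ice, which fixed polysomes survive. I expect to need about 2%, though that figure has narrow support. I'll divide BC200 signal at 40S and heavier by its total, then choose the plateau or the highest dose that lyses efficiently, even if peaks broaden.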